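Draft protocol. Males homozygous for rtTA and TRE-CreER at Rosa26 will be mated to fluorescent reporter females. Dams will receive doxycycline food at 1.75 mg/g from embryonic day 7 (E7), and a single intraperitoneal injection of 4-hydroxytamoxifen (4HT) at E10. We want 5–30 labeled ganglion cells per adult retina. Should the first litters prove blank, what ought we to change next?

Comments. Look at how much development passes before the first switch is thrown. A drug-controlled promoter that sits inactive in the early embryo may no longer be inducible later, probably owing to epigenetic silencing. Nothing that acts downstream can then supply the missing product.

Here the Tet promoter gets no doxycycline until E7, and in this line starts after about E5 yield few or no cells. Blank retinas would tempt you to raise the 4HT or reject the reporter, when the likely shortage is of CreER itself. Change the doxycycline start first, preferably before using any animals.

1. Check plugs daily, and begin the food at E3, within the E2–E4 window. Continue through E11.
2. Keep the injection at E10, since it is 4HT that times recombination.
3. Include doxycycline-only litters. If they show labeling, reduce the doxycycline or start at E4.
4. As a positive control, give doxycycline from conception plus 4HT.
5. Only with the early start fixed, titrate 4HT. Judge each dose across several litters, because even a good sparse regimen leaves about a third of retinas blank.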